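An RNA biologist would naturally assume that sending the enzyme Cas13 into the cytoplasm equips it to attack messages there. But it needs a guide RNA, and guides made in the customary way mostly remain in the nucleus. Good sequences can look useless until they are made in an exportable form.

The wider point is that cells are divided into rooms. Supplying a component does not ensure that it occupies the right one.

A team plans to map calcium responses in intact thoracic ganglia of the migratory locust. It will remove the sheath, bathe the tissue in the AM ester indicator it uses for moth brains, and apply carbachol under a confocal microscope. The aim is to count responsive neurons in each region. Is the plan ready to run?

Here too, supply is being taken as proof of position. The indicator corresponds to the guide, and cytosolic calcium to the message it must meet. If they are separated, active neurons will be counted as silent. The guide never leaves its birthplace, however, while a dye can reach its destination and be evicted, so the remedy is to find one that lingers.

In culture, migratory locust neurons rapidly lock away and discharge several widely used AM dyes. Intact ganglia may behave similarly, so the plan needs a pilot. The first candidate is Cal-520 AM, which loads cultured locust neurons well at 8 µM for 90 minutes at 30 °C, although it needs separate verification in tissue. The team should watch for bright specks and for fading in unlit areas, then apply 5 µM calcimycin, an ionophore that carries calcium into cells. Only neurons that brighten with it should be scored.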